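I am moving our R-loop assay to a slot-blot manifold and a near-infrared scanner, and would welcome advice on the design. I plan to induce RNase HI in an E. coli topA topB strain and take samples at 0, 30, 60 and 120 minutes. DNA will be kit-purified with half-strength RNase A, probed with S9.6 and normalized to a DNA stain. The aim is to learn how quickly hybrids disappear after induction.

The most important change comes before the manifold: digest every time point with RNase III. A scanner reports bound antibody, and S9.6 binds double-stranded RNA as well as hybrids. On dot blots, such RNA survives your kind of extraction and gives especially strong signal in this mutant when RNase HI is not overproduced. Slots use the same antibody, so a falling curve could track RNA, hybrids or both. Normalizing to DNA cannot separate them.

For each harvest, prepare two tubes containing 300 ng of DNA and 2 U of RNase III in that enzyme's buffer. Put 0.8 μg of RNase HI into the second tube. Hold both at 37°C for 3 hours, then follow phenol/chloroform extraction with ethanol precipitation. These are working recommendations, with no head-to-head testing behind them.

Load equal amounts from the whole series onto a single membrane. At each time, subtract the second tube's signal from the first, since anything that withstands both enzymes must not be counted. Plot those differences against time, and read the rate of disappearance from that curve.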